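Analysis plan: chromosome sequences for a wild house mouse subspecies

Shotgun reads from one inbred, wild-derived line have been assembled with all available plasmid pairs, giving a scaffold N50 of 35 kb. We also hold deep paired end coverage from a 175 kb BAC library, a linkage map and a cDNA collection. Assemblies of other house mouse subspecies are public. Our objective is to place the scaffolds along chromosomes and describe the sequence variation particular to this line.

BAC pairs will be withheld until adjacent scaffolds have been joined. Inserts five times the scaffold length skip neighbors, so even deep coverage can yield interwoven chains that overstate chromosome length.

The shorter links will come from an independently assembled subspecies, after its collinearity has been checked against our linkage map. We will align the two assemblies at an identity threshold based on single-copy divergence and chain hits into unique anchors by dynamic programming, tolerating small repeat gaps. Scaffolds lying consecutively on one scaffold of the relative will be joined, given at least two supporting pieces of evidence. Only order, orientation and approximate spacing will transfer. Every base will remain ours, which keeps the variants real. BAC linking and map placement will follow.

Total span will be judged against genome size calculated from the initial scaffolds and unassembled reads. We will also assess intact cDNA alignments and the gene content of unplaced pieces. Because support for this procedure comes from plants, and it can mask rearrangements, genetic and physical marker order will be compared throughout.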